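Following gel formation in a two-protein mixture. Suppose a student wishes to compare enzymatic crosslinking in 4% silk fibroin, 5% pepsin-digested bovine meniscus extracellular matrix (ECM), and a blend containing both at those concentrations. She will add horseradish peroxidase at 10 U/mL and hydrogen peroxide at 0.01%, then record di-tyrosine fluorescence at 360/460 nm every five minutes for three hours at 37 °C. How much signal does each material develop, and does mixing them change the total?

Background subtraction assumes that the background stays put. Meniscus ECM breaks this assumption: with enzyme and peroxide present, it dims for some ten minutes and then brightens a little. More peroxide causes more dimming. Oxidation of its own fluorescent groups is one possible explanation. Neither an initial reading nor a well lacking peroxide registers the loss, so subtracting either can bury the later rise in negative values.

The essential control is therefore 5% ECM given both reagents. Locate the bottom of its dip, at time b, and calculate E(t) = F(t) − F(b) from then onward. Quote the drop, F(0) − F(b), alongside it. This convention sacrifices any crosslinking before b and does not correct later loss. Whether it is more accurate than ordinary subtraction remains to be shown.

For silk and the blend, subtract the first reading. Then compare the blend with silk plus E(t). A deficit up to the size of the drop may be a dip concealed by the strong silk signal, while an excess does not establish bonds between the materials. Present the blend, the sum and the drop together.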